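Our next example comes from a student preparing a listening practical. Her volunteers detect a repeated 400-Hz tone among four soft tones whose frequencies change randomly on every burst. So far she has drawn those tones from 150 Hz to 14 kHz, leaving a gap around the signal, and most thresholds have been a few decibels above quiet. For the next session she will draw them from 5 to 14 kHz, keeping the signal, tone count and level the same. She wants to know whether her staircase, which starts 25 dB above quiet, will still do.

When would narrowing the range call for new settings? It would if she confined those few random tones to about three octaves around the signal. The signal then becomes hard to pick out from its neighbors, and thresholds can climb by something like 20 dB, far beyond what the extra nearby energy predicts.

But look at where her tones will be. The lowest is at 5 kHz, and the signal is at 400 Hz. The base-two logarithm of that ratio is about 3.6, so even the closest masker tone is more than three and a half octaves away. Soft tones at that distance put practically no energy through the auditory filter at the signal frequency, and they are hardly likely to be mistaken for the signal.

The ordinary expectation is therefore the right one, and thresholds should lie at or near quiet. She keeps her starting level, measures quiet and masked thresholds as usual, and subtracts one from the other to obtain the amount of masking. The practical can go ahead as planned.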